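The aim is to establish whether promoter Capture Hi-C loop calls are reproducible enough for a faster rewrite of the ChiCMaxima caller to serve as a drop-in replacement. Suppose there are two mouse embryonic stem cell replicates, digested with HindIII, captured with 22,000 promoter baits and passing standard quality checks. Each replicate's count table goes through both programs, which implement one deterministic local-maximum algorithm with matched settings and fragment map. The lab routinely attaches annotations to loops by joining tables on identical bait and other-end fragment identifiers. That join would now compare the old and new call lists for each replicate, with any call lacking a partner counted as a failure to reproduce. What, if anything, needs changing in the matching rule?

The natural worry with exact matching is that Capture Hi-C peaks wander. Counts per HindIII fragment are noisy, so the same contact can peak on neighbouring fragments in two biological replicates, and an identifier join would score that as a disagreement. Findings on such shifts are mixed across labs. Your comparison, however, is between two programs reading the same count table. Whatever sampling noise a replicate contains reaches both identically, so it cannot move a peak in one output alone.

Could the programs legitimately differ for another reason? The algorithm is deterministic, which excludes random variation, and the settings are matched, so smoothing windows and thresholds are the same. The shared fragment map means that an identifier denotes the same piece of genome in both lists.

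That leaves implementation details. The rewrite might break a tie between adjacent fragments differently, handle a window edge differently, or round a borderline value to the other side of a threshold. Any of these could shift, add or remove a call, but those are the differences a test of a drop-in replacement should expose. They also have practical consequences for you, because your annotations are joined on exact identifiers, and a call displaced by one fragment could lose its annotation or acquire another. Allowing a distance tolerance would hide that.

Finally, the rule has to catch extra calls as well as missing ones. Counting any call without a partner as a failure, whichever list it comes from, already does so. The two replicates then serve as two separate test inputs, and how well they agree with each other has no bearing on whether the programs agree.

Nothing in the matching rule needs changing. Run the exact join within each replicate as planned, expecting a faithful rewrite to leave no unmatched calls.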